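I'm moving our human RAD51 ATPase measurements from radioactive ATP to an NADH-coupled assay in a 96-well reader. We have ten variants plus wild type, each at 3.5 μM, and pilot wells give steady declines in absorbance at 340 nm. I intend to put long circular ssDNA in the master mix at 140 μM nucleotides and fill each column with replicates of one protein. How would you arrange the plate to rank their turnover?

RAD51 hydrolysis rates trace a hump as ssDNA increases, whichever instrument records them. At your 40 nucleotides per protomer, wild type may have descended far enough to tie with a variant about half as active at its best.

Take DNA out of the master mix and vary it by row. Give rows A through H 0, 3.5, 7, 10.5, 14, 21, 35 and 105 μM nucleotides, all with 1 mM ATP. Keep one protein per column, use the twelfth for protein-free blanks, and replicate across plates. Convert the blank-corrected slopes to ATP per protomer per minute.

Row D supplies 3 nucleotides per protomer, so expect the wild-type summit nearby. That expectation rests on limited conditions, and your coupling buffer could move it. Rank variants at the observed optimum if they share it. A lower summit in that row, unrescued further down the column, speaks against weak binding. For any variant peaking in a later row, confirm its concentration, investigate binding by another technique and present all eight points.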